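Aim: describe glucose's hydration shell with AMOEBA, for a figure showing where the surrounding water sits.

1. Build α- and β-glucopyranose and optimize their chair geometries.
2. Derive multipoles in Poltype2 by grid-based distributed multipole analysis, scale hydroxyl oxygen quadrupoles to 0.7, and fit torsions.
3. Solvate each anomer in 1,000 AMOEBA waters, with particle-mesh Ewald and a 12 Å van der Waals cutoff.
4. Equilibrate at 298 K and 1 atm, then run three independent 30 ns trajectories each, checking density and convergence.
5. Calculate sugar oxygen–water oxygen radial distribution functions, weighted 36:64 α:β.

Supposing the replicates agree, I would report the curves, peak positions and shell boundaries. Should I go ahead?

A glucose molecule in your box will keep its starting anomeric form, because the force field cannot open the ring. Separate simulations weighted 36:64 are therefore appropriate. It should also stay mostly in its usual chair, while its hydroxyls turn and neighboring waters exchange over roughly picoseconds to tens of picoseconds. The hydroxymethyl group rotates more slowly, on roughly the nanosecond scale, but 90 ns per anomer should sample it adequately.

The box will be roughly 31 Å across, enough for your cutoff and the first two hydration layers. Scaling the quadrupoles affects hydrogen bond geometry, and agreeing replicates cannot validate that choice. However, reduced hydroxyl quadrupoles are an established AMOEBA adjustment, and you fit torsions afterward, so I see little reason to change it.

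My remaining concern is what the analysis discards. A water approaching glucose meets hydroxyls around the rim that offer hydrogen bonds in particular directions, and faces dominated by C–H groups that offer few. A radial distribution function averages over all those directions, so localized sites and a diffuse shell can both give a peak at roughly 2.8 Å. Water over the faces is especially hard to identify, because it overlaps in distance with water bound to neighboring hydroxyls. Pooling the anomers also blurs their difference at C1. Your curves could thus be accurate and reproducible while leaving the location of the water unresolved.

I would run the simulations as planned and add one analysis, a three-dimensional water oxygen density map for each anomer. Align the frames on the ring atoms, accumulate water positions on a grid, and contour both maps at the same multiples of bulk density. Use these as the figure, with the radial curves supplying distances and shell boundaries. I am fairly confident that the curves alone would undersell how uneven the shell is, and the maps need no extra simulation.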